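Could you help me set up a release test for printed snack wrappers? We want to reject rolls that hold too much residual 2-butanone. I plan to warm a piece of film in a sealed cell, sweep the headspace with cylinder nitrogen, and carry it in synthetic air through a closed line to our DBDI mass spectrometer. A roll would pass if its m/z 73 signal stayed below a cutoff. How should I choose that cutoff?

Humidify the carrier before setting any cutoff. In very dry gas, DBDI converts small ketones mostly to fragments, so a contaminated roll could show little m/z 73 and pass. Bubble 850 sccm of carrier through pure water, within about 1100 sccm total flow, and wait at least 8 minutes. Nobody has pinned down how much water prevents fragmentation, so confirm with a butanone standard that the intact ion dominates. Then keep that humidity identical for films, blanks and standards, and take your cutoff from a standard corresponding to your residue limit.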